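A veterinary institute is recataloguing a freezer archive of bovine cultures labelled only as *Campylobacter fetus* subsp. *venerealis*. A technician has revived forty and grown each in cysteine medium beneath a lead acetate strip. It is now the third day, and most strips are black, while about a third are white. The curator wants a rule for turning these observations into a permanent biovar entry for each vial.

A strip darkens when a culture takes up cysteine and releases enough H₂S to form visible lead sulfide. Its colour therefore depends on both the ability to make the gas and the time allowed. Biovar venerealis has a partly deleted L-cysteine transporter and stays negative. Biovar intermedius has a complete one, but about a fifth of its isolates are slow enough to look identical at 72 hours.

Let p be the proportion of intermedius, and m the fraction of those missed. Missed intermedius cultures make up pm of the archive. Assuming no false positives, true venerealis cultures contribute another 1 − p of white strips. Hence:

P(intermedius given a white strip) = pm/(pm + 1 − p).

If p were 0.8 and m were 0.2, this would be 0.16/0.36, so nearly half the white strips would mislead. If p were 0.2, only about one in twenty would. The curator cannot change p, but can shrink m by waiting, and can examine the transporter in whatever remains. The procedure follows from this.

1. Verify the old labels by requiring both nahE and ISCfe1 by PCR, preferably with ISC2 primers, since subspecies *fetus* usually makes H₂S too.
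2. Keep the tubes microaerobic at 37 °C for five days in a sealed container. Include known strains of both biovars and an uninoculated tube, because contamination could imitate late blackening.
3. Mark white strips as pending at 72 hours and reread them on day five, which recovers most slow producers. Blackening on either day means intermedius.
4. Test persistent negatives by L-cysteine transporter PCR, in which 714 bp indicates intermedius and 310 bp indicates venerealis.
5. Catalogue the method and incubation time. If PCR says intermedius despite a white strip, favour PCR and record both. Without PCR, enter negatives as presumptive venerealis.

Support for the five-day endpoint is limited, so estimate p and m locally by comparing both readings with PCR.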